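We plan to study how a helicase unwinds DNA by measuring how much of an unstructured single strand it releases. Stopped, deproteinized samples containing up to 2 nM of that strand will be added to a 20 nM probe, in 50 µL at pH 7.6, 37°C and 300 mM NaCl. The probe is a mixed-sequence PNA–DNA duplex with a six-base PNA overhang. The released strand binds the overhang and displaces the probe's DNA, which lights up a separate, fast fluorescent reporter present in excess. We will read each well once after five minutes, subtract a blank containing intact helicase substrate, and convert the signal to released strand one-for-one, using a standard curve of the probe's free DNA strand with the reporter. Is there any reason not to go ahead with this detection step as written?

My first thought is that the chemistry should work. The released strand is unstructured, the probe is in at least tenfold excess, and PNA binds DNA well at this salt concentration. Branch migration swaps one PNA–DNA duplex for another, so the overhang supplies a net gain in pairing.

Could something else produce the signal? Probe leakage and reaction with intact substrate should appear in the blank. Deproteinization prevents the helicase from opening the probe itself, and the fast, excess reporter should not limit the response.

Could released strand go unseen? Its unwound partner could recapture it, though the probe's excess should limit that if displacement is fast. So I need to consider speed, which the standard curve cannot reveal, because free probe DNA skips displacement entirely.

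Reaching 95% completion takes about three time constants. With 20 nM probe and 300 seconds, that requires a rate constant of 3/(20 × 10⁻⁹ × 300) = 5 × 10⁵ per molar per second. A good six-base toehold can achieve that in all-DNA systems, but the rate depends strongly on sequence, and I cannot assume it carries over to PNA. At 10⁵, the exponent would be 10⁵ × 20 × 10⁻⁹ × 300 = 0.6, giving 1 − exp(−0.6), or 45% conversion. The response would still be nearly linear, so incomplete detection would look just like weaker unwinding.

I would therefore go ahead, but with one change: build the standard curve from known amounts of the released strand, in stopped-sample buffer, passed through the full probe and reporter. Follow those standards over time once, and delay the read if they are still rising at five minutes. I am fairly confident you will get a proportional signal, but unsure that it will be one-for-one that early.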